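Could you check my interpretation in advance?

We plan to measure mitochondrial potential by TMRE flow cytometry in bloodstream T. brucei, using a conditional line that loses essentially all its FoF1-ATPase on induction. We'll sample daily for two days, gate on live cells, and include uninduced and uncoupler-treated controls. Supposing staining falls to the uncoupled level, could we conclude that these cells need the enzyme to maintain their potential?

Yes. You are judging an enzyme by something downstream, and such outputs can stay at their ceiling while activity drops a long way. With partial depletion of this ATPase, the remainder keeps TMRE looking normal, which is why people turn to carboxyatractyloside, blocking the enzyme's ATP supply to expose the weakness.

That concealment requires enough surviving enzyme to do the work, and your line retains essentially none. Loss on that scale collapses the potential within about two days and kills afterwards, so early, direct staining is the right test.

Run it as planned, with identical dye loading across samples. A fall to the uncoupled level in living cells, while uninduced cells stay bright, supports your conclusion without any inhibitor titration.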